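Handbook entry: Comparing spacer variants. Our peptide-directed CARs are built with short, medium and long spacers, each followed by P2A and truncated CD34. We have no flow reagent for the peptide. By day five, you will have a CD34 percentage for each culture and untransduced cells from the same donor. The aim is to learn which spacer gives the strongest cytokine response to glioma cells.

1. Before matching CD34 percentages, blot equal amounts of reduced lysate for cytoplasmic CD3ζ, because one variant can express CD34 well yet contain almost no CAR.
2. Include untransduced cells to distinguish the heavier CAR from endogenous CD3ζ near 16 kDa.
3. Divide unsaturated CAR signal by loading control, then by CD34-positive fraction, to approximate total CAR per transduced cell.
4. Equalize cultures with untransduced cells only if expression is comparable. Otherwise, an expression difference could pass for a spacer effect.
5. Sequence poorly expressed variants and retest them marker-free, since the design itself may work.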